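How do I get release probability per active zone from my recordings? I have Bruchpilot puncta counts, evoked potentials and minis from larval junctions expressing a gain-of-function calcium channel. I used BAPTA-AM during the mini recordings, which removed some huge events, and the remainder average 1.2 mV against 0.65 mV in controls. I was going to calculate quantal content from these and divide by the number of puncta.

Those minis may still be multivesicular despite BAPTA-AM, which could nearly halve your probability. Measure the single-vesicle response directly. Lower calcium for each genotype until roughly 80% of suprathreshold stimuli fail, collect about 100 successes, and use the first evoked histogram peak as q. Then calculate m = V/[q(1 − V/D)], where V is your normal evoked amplitude and D is reversal minus resting potential, and divide m by your puncta count. Evidence for this explanation is indirect, so check that the peak stays fixed in even lower calcium.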